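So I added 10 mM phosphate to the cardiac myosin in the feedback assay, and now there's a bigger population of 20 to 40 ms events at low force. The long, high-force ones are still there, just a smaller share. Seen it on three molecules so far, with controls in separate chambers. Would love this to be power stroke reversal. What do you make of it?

It fits phosphate-induced reversal, but lifetimes alone can't establish that. Resisting load should favor reversal, so the low forces need explaining, possibly by detachment before the feedback settles.

1. Match ionic strength and pH in the controls, since 10 mM phosphate adds roughly 20 to 25 mM ionic strength. Ideally, wash phosphate in and out on the same molecule.
2. Check whether the short events sit within longer force plateaus. Under feedback, covariance spikes can split attachments, and early fragments read low if their baselines are taken under load. If so, reanalyze both conditions, first merging gaps shorter than twice the covariance window where motor-bead force doesn't return to baseline. Also compare 20 to 40 ms with your loop's rise time.
3. Try 0, 3 and 10 mM, comparing lifetimes at matched force. Reversal predicts a fast component that grows with phosphate and load.
4. Ensemble average the short events at their starts and ends, with feedback off. A forward stroke followed by a backward step would be persuasive, though it may be too brief to resolve.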